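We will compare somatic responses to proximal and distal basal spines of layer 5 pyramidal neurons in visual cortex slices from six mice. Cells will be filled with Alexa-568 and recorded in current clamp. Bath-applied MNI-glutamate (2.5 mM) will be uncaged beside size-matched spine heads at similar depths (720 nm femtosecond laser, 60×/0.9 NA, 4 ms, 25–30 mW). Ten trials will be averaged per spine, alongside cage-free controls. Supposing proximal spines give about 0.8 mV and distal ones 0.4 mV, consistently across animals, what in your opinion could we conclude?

The first consideration is whether each response represents one spine. Two-photon excitation at 720 nm through a 0.9 NA objective confines release to roughly a micrometre or less laterally and a few micrometres axially. Glutamate diffuses during a 4 ms pulse, but dilution and uptake reduce its concentration steeply, and AMPA receptors need high concentrations. Some contribution from close neighbours is possible. To create a twofold difference, however, it would have to supply about half the proximal response while contributing little distally. That is unlikely with identical pulses and similar depths, particularly as spine density is usually no higher near the soma. Amplitudes of 0.4 to 0.8 mV are also plausible for single-spine uncaging.

Unequal stimulation is a second possibility, since scattering reduces two-photon release sharply. Matching depth and head size removes the main sources of systematic difference, bath application supplies the cage evenly, and cage-free controls test for direct laser effects. Remaining variation should mostly add scatter.

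The results would therefore support the conclusion that, under these conditions, comparable glutamate stimulation of size-matched distal basal spines produces about half the somatic depolarisation of proximal spines. This agrees with attenuation along thin basal dendrites and indicates that any distance-dependent compensation is incomplete in these spines. Somatic recordings alone would not apportion the difference among cable filtering, receptor content and spine neck properties, nor show that the local distal potential is smaller. The amplitudes describe uncaging responses and need not equal those of natural synaptic release.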